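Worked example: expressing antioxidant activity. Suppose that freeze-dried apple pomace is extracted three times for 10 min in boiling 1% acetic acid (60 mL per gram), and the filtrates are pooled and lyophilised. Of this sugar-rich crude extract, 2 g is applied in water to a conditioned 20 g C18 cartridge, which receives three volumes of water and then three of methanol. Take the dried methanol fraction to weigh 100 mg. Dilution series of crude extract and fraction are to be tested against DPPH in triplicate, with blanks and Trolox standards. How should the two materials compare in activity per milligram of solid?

The methanol fraction should be much more active per milligram. Sugars and other very polar solids make up most of the crude mass, react little with DPPH and leave in the water wash. Phenolics such as phloridzin, quercetin glycosides and procyanidins stay on the C18 until the methanol elutes them. If all the activity in 2,000 mg ends up in 100 mg, the enrichment is 20-fold.

Losing antioxidants on the way could undo this, but the fraction would have to retain just 5% of the loaded activity to be no better than the crude. Overloading is unlikely, since 100 mg is only 0.5% of the sorbent mass. Some polar reductants may escape in the wash, and some large procyanidins may stay bound, but the main apple phenolics are recovered well. Even a 50% recovery of activity would give tenfold enrichment.

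The expectation therefore holds. The fraction should have many times more Trolox equivalents per milligram, up to roughly 20 times the crude value, and a correspondingly lower IC50.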